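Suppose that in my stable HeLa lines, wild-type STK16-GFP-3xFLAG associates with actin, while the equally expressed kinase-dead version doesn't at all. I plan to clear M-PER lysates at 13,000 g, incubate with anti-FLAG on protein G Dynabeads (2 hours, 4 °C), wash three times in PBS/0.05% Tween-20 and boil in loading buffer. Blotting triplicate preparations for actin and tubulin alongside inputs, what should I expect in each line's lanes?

Anti-FLAG should recover similar amounts of both fusion proteins, since they carry the same tag and are equally expressed. Your mild washes should leave a reasonably stable actin association intact.

Actin is abundant and can stick to beads, antibody or GFP, so could it appear regardless of STK16? A little might, but both lines share the beads, antibody, tag and handling, and should supply the same amount of actin. That background would therefore fall about equally in both lanes. It would have to be heavy enough to swamp the specific signal, which is unlikely with cleared lysate, magnetic beads and three detergent washes. The kinase-dead lane shows you how much there is, and tubulin reports on general carryover.

Expect the inputs from both lines to show similar, strong bands for actin at about 42 kDa and tubulin at about 50 to 55 kDa. In all three preparations, the wild-type pull-down should show a clear actin band, while the kinase-dead pull-down shows none or a faint trace. Tubulin should be essentially absent from both pull-downs.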